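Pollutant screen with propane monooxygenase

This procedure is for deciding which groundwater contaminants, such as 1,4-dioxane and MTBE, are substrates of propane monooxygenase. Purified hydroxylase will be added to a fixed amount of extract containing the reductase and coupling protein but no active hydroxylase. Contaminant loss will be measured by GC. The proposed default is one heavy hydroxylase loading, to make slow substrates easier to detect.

Each rate comes from added hydroxylase working with the extract's partners. In such assays, iron-deficient isoprene monooxygenase runs slower at 0.25 mg oxygenase per mg extract protein than at 0.1. The propane enzyme might do likewise.

1. Using propane, test 0, 0.025, 0.1 and 0.25 mg per mg, since one heavy loading could hide activity.
2. Run duplicates at matched volumes, so only dose varies.
3. Go higher while rates rise, to gain sensitivity.
4. Screen the pollutants at the loading with the highest rate above background.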